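When two routes lead to one result, seeing that result cannot tell you that both are working.

A fragment of the cell protein Alix, for example, grips the viral protein Gag at two sites. A mutation meant to disrupt a different partner also breaks one grip, yet the proteins still come down together in a binding test because the other holds.

Similarly, lamins form a mesh lining the nucleus, and many also carry a lipid anchor. A mutant that assembles poorly can look correctly placed because the anchor keeps it at the rim. In both cases, the survivor hides the failure.

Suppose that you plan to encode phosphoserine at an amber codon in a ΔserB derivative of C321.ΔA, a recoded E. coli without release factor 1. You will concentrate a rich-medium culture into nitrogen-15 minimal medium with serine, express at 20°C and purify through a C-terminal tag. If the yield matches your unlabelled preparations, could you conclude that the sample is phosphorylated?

Yield records only that ribosomes passed the amber codon, and they have two ways past. Phosphoserine insertion corresponds to the broken grip or faulty mesh, while misreading by near-cognate tRNAs corresponds to the support that remains. You could therefore overestimate phosphorylation and spend spectrometer time on the wrong molecule.

In the related host B95(DE3) ΔA ΔfabR ΔserB, dense labelling gives good yields of protein that can be up to 90% unphosphorylated. We suspect the same of your strain, but it needs testing. You cannot strip away ordinary tRNAs as you could an anchor, so we advise the conditions that restore fidelity in B95. Dilute a starter 1:100 directly into complete labelled medium, induce at OD600 0.6–0.8 and express at 37°C. Pilot this unlabelled, comparing 25, 30 and 37°C on a Phos-tag gel beside an unphosphorylated control. Choose by the fraction shifted, and confirm the labelled batch by mass spectrometry.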